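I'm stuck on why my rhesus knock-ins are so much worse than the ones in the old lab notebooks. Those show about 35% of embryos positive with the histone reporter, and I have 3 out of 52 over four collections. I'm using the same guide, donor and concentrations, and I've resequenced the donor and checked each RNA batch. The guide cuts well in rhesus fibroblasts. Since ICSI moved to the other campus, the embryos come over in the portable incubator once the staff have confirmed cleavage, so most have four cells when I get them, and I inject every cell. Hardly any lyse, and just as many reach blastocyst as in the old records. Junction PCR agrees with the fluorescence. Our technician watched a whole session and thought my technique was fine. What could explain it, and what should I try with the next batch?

The likeliest cause is later injection since the move. Macaque knock-in tends to be best in zygotes, much worse at two cells and worse again at four, even with every cell injected, possibly because a short G2 limits recombination. Check the notebooks for injection times, as I suspect they used zygotes.

1. Have the next batch sent at the pronuclear check, or inject at the ICSI campus, once two pronuclei show (check from about six hours after ICSI). Confirm cleavage afterwards.
2. Keep the mix unchanged and, if numbers allow, inject some transported siblings at four cells, since the stage effect is less certain in rhesus than cynomolgus.
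3. Sequence the target in saved negatives. Few indels suggest late or weak cutting, so try Cas9 protein. Many suggest a repair or donor delivery problem.

If early injection doesn't help, log the incubator's temperature and pH, and compare injecting before and after transport. If zygotes give mostly indels, try transient POLQ knockdown with CasRx to reduce competing end joining.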